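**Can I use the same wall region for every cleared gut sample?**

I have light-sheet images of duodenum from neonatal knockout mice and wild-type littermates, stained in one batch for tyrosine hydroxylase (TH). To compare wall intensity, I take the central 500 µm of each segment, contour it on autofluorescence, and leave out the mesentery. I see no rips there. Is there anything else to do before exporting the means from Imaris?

**Best answer:** Yes, first find out whether that central stretch has all its layers. The outer muscle can come away, myenteric plexus included, without an obvious rip. You would then be measuring bare submucosa and could blame the missing signal on genotype.

With genotypes hidden, run Surfaces on autofluorescence and TH for the whole segment. Spin the model and look for steps down from muscle to submucosa, checking ambiguous spots in slices. Put your region only where the myenteric and submucosal plexuses are both complete, and drop segments lacking such wall. Weak staining alone is no reason for exclusion.

Next, view your contours with TH on. Very bright incoming bundles can hug the wall even after the mesentery is excluded. Delete them by following their paths, as an intensity cutoff could take plexus too. Remove lumen and mucosa, mask the original TH channel, and calculate summed intensity divided by volume.

The rationale is mainly anatomical, so test how much trimming shifts your answer and whether both genotypes lose similar fractions. A claim about fiber density also needs fiber length.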